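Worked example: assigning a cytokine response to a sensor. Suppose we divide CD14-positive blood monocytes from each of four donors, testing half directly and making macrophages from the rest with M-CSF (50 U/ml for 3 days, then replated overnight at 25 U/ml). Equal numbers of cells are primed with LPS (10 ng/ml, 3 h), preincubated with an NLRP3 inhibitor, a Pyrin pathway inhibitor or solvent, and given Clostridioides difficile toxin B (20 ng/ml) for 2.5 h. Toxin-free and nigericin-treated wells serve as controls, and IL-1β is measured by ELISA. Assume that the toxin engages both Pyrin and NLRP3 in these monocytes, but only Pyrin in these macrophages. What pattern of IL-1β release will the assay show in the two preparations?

LPS priming supplies pro-IL-1β, and either sensor can then activate caspase-1 to process and release it. An inhibitor removes only the release that depends on its own pathway, so a second active sensor can sustain the response.

Four days is a fairly short differentiation, and maturity could influence which sensors a macrophage uses. That would matter when comparing these cells with longer cultures, but here their use of Pyrin is given, and every inhibitor is compared with solvent in the same preparation. The prediction is unaffected.

Toxin-free wells should be low, although monocytes can release some NLRP3-dependent IL-1β with LPS alone. Nigericin should induce release in both preparations, blocked by the NLRP3 inhibitor and spared by a selective Pyrin pathway inhibitor. Since absolute output varies with donor and cell type, we express each result relative to its matched toxin-plus-solvent well, after subtracting background.

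Toxin B will raise IL-1β in both preparations. In monocytes, neither inhibitor alone will abolish the response. Each may reduce it partly, or only slightly if the remaining sensor is enough to drive near-maximal release, and full suppression would require both together. In macrophages, the Pyrin pathway inhibitor will bring release down to about the toxin-free level, while the NLRP3 inhibitor will leave it essentially unchanged.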